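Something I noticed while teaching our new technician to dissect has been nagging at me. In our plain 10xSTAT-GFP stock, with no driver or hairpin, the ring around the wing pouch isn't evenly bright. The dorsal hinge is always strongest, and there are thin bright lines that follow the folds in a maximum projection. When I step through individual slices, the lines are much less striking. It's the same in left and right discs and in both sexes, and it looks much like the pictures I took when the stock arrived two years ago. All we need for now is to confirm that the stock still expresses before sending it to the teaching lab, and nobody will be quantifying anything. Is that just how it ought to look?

Yes, that is how it ought to look, and the stock is fine to send.

- The uneven ring reflects normal JAK/STAT activity, which in late third instar discs is concentrated in the hinge and is particularly strong dorsally.
- The thin lines come from the folds. The epithelium turns steeply there, and a maximum projection collapses bright signal from different depths into one line, which is why single slices look softer.

Matching your pictures from two years ago is all the confirmation you need. Send a fresh vial and keep a backup. It would help to include one of those pictures, with a note to use wandering larvae, since younger discs show broader expression and students may think they have done something wrong.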